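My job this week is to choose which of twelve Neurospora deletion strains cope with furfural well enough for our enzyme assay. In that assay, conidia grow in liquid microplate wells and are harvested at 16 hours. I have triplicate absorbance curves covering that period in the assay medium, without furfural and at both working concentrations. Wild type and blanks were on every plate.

Do I need anything beyond these curves? They would be insufficient if I were trying to find every furfural-sensitive deletion, or to predict how mycelium spreads over several days. A strain can resemble wild type in wells and still be impaired on agar, so those questions call for both formats.

Our cultures, however, are harvested from liquid at 16 hours. Early submerged growth is all they ever have to achieve, and I have measured it in the right medium at the right doses. Slow colony extension on the fourth day would not alter my choice, so I will use the reader data.

After subtracting blanks and initial absorbance, I will work out how much longer each strain takes to show growth with furfural than without. Separately, I will calculate inhibition at harvest as 1 − treated/untreated absorbance. Strains that grow adequately and do no worse than the wild-type replicate range on both measures can go forward. I will describe them as suitable for this 16-hour liquid assay.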